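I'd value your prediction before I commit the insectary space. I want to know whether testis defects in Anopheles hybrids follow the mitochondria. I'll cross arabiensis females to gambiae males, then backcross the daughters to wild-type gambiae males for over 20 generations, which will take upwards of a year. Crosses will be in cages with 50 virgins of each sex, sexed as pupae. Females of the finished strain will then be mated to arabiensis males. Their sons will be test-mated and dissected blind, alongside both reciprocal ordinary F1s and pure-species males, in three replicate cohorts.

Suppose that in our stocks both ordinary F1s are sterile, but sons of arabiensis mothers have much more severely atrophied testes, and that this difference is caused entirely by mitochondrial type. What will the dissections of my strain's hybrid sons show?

I start by tracing inheritance. Mitochondria pass through mothers, so the finished strain should carry arabiensis mitochondria in an essentially gambiae nuclear background. Its sons by arabiensis males will have a gambiae X, an arabiensis Y and hybrid autosomes, like ordinary sons of gambiae mothers, but with the other mitochondrial type.

If I imagine getting a misleading answer despite normal controls, I suspect the maternal line. A gambiae female missexed among the backcross males would introduce her mitochondria, and further backcrossing would not remove them. Without selection, replacing half the lineage over 20 generations would take roughly 3 to 4 percent of mothers being intruders, or nearly two per cage every generation. Careful pupal sexing should do much better. One stray every ten generations would give roughly 4 percent contamination, producing a few milder sons without reversing the result. I would still check the male cages for females after emergence and type the finished strain, using a mitochondrial variant shown to distinguish your stocks.

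I also wonder about retained arabiensis nuclear DNA. Unselected donor ancestry halves each generation, leaving very little, and under your assumption it does not cause the difference in atrophy anyway.

I therefore expect sterile sons with severely atrophied testes, resembling the ordinary F1 sons of arabiensis mothers and clearly worse than those of gambiae mothers. Pure-species males should be normal. The design can reveal the mitochondrial effect you describe.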